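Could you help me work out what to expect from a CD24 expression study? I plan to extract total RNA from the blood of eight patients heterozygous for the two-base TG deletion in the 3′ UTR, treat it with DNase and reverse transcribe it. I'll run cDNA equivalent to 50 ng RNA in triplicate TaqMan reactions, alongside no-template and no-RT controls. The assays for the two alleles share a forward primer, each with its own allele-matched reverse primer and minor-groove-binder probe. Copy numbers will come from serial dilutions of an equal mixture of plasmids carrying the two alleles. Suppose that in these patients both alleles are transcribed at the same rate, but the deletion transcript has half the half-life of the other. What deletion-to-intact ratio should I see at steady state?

You should see a deletion-to-intact ratio of about 0.5, so the deletion allele will supply roughly one third of the CD24 transcripts.

At steady state, abundance equals the transcription rate divided by the decay constant, which makes it proportional to half-life. With equal transcription, halving the half-life halves the amount. Both alleles are measured in the same cDNA, so differences between patients in RNA input or overall CD24 expression cancel out of the ratio.

With only two bases distinguishing the alleles, you might wonder whether each assay will detect the other transcript and pull the ratio towards 1. That would take substantial cross-reaction. If each assay detected the wrong allele at 1% efficiency, you would measure about 0.51, and even at 5% you would measure about 0.54, both within ordinary qPCR scatter. Your assays discriminate twice: the allele-matched reverse primer extends poorly on the wrong template, and short minor-groove-binder probes are sensitive to even a single mismatch. Cross-detection large enough to obscure a twofold difference is therefore very unlikely.

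The equal plasmid mixture puts both assays on the same copy-number scale and accounts for differences in their efficiency, while the DNase treatment and no-RT controls cover genomic DNA. Calculate the ratio for each patient from the standard curves, and expect the eight values to scatter around 0.5, equivalent to about one PCR cycle after calibration.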